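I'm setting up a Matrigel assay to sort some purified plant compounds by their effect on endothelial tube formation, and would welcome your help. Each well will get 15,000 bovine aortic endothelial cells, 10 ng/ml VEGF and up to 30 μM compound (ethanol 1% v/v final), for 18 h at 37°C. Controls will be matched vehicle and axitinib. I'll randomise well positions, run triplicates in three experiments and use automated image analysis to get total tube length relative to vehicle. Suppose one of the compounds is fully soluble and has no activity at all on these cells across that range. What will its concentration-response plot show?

Let's ride along with one cell. It is trypsinised, waits in suspension and lands on Matrigel. Within roughly an hour it attaches, over the next few hours it stretches and pulls towards its neighbours, and by 18 hours it belongs to a network that may be starting to coarsen. Throughout, it senses matrix, VEGF and 1% ethanol. Since our compound is dissolved and inactive, the cell has the same experience at 30 μM as in vehicle.

Could the ethanol create a slope? At about 170 mM it may affect the network somewhat, but we have the same final amount in every well, so that effect divides out. We would only get a false trend if solvent rose with dose, and the plan holds it at 1%.

What about the wait? Cells seeded last have spent longer in suspension, cooling and settling, and those in edge wells experience more evaporation. Either can change tube length, but it would have to track concentration across three experiments to mimic a response. With randomised positions, and cells kept mixed and seeded across the plate in order, we get scatter instead.

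Finally, is the network still there when we look? Eighteen hours is a usual endpoint, and any early regression affects compound and vehicle wells equally. Intact vehicle networks and a clear reduction with axitinib will tell us that the assay could have seen inhibition.

So we expect a flat line at about 100% of vehicle tube length, or 0% inhibition, all the way to 30 μM. Individual points may wander by roughly 10 to 20%, with no reproducible trend. There is no IC50 to fit, and we report no effect on tube formation up to 30 μM.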